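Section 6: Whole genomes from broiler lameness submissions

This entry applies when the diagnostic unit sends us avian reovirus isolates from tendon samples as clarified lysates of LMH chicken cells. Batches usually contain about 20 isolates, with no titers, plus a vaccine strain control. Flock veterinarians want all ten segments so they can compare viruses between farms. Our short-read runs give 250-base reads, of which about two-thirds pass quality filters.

Deplete chicken rRNA from every isolate before reverse transcription. Resin and targeted amplification alone typically leave 1–5% viral reads, whereas adding depletion usually gives more than 50%.

1. Treat lysate twice with Capto Core 700 and extract the unbound fraction. This removes small contaminants, but large host nucleic acids probably remain.
2. Hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs, then add RNase H to destroy the bound RNA.
3. Remove the probes with DNase I and clean up with beads. Benzonase adds little to this workflow.
4. Make cDNA, perform reovirus-targeted single-primer amplification, and build libraries.
5. Allocate 200 × 23,500 / (250 × 2/3 × viral fraction) reads each, aiming for about 30× on every segment. Assume 10% for uncharacterized isolates (280,000 reads) or 50% for plaque-purified ones (56,000). Never use the vaccine control's share, which can overstate yield tenfold.
6. Filter out host reads, assemble de novo, and inspect all ten segments, because high mean depth can conceal missing ones.

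These planning shares rest on limited evidence, so refine them with a pilot.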